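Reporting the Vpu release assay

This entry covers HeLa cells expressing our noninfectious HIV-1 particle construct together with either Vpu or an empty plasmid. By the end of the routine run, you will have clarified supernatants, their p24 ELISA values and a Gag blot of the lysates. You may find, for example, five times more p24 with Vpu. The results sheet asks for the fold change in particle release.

When particles are tethered, most supernatant p24 may be non-pelletable. Fivefold is thus a probable minimum, and particles could differ twentyfold or more.

1. Save input aliquots and pellet equal volumes (23,000 g, three hours) to separate particles from free antigen.
2. Check that pellet plus supernatant equals input, because pellet losses can inflate restriction.
3. Compare pellet/input between conditions, because labs disagree on whether these fractions differ.
4. Enter the Vpu-to-control pellet ratio, normalized to cellular Gag to allow for expression. It captures only the restriction that Vpu relieves.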